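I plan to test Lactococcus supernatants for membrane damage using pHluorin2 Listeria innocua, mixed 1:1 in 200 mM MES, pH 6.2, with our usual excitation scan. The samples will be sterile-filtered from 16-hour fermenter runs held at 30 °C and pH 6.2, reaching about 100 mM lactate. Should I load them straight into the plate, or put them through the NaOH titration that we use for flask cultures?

The usual concern would be producer cells growing in the wells, but your filter removes them. You are still adding whole spent medium to a detector, and whatever accompanies the target can hide it. DNA repair enzymes, for instance, look weak in crude nuclear extract, probably because other proteins cover the DNA that they should cut.

With pHluorin2, the trouble comes from lactate-rich supernatant at around pH 4–4.5. It can erase both excitation peaks despite the MES, giving false hits or misses. That is why flask samples are neutralized, and why a 400/480 ratio counts only with a trough at 440 nm.

Your samples have the lactate but lack the acidity. The fermenter already holds them at pH 6.2, exactly where titration would end, so there is nothing for NaOH to correct. Load them directly, incubate for 30 minutes, and run your usual scan and controls.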